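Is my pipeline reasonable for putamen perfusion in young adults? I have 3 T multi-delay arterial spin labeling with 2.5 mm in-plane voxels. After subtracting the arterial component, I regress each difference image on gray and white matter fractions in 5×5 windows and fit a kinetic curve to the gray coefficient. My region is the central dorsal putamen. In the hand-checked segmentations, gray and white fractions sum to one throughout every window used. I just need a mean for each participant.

Yes, your two-tissue regression suits this region.

It runs into trouble when the windows contain cerebrospinal fluid (CSF). Labeled water persists in that fluid, and a model lacking a CSF column attributes it mostly to gray matter. That can add approximately 10% in cortex and 30% in choroid plexus, which is why including CSF is the sensible default there.

Your gray and white fractions already sum to one across every window, however. There is no fluid compartment whose signal could be misassigned. A CSF column would contain only zeros, leaving its coefficient impossible to estimate.

Carry on solving ΔM = pGM·mGM + pWM·mWM by least squares at each delay, where p denotes tissue fraction and m denotes pure tissue signal. The white matter term is useful because the capsules beside the putamen have lower perfusion and would dilute a plain regional average. Fit the Buxton model to mGM across delays, apply your usual M0 calibration, and average the resulting flow within each participant's mask. Those are the values to report.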